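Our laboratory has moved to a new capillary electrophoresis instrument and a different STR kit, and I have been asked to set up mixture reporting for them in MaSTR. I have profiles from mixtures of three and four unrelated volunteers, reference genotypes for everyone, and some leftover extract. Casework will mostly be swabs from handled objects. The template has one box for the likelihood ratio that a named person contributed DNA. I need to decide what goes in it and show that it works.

MaSTR offers two candidates for that box. The Simple LR is tempting because it has been labelled "sub-source", which sounds like my question. But the Overall LR, despite its "sub-sub-source" label, has the formula I need. For N unrelated unknown contributors:

Overall LR = (1/N) × Σᵢ Πₗ LR(i,l)

LR(i,l) puts the person in position i at locus l. I multiply across loci within each position and then average, so any position is allowed, provided it holds throughout the profile.

The Simple LR does not track position, which probably lets someone match different components at different loci. It can run orders of magnitude higher for minor or equal donors. With one contributor too many, an easy mistake on handled objects, I should expect non-contributors to exceed 1 even with good DNA. Their Overall LRs should stay below or near 1. Changing instruments leaves that arithmetic untouched.

My work therefore runs as follows.

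1. I will confirm both definitions in our version and label the box "Overall LR".
2. I will analyse each volunteer mixture at its true count, one fewer and one more, saving both statistics for donors and non-donors.
3. I will test many simulated non-contributors under every model. At most about 1/x should reach an LR of x, and values consistently above 1 need investigating.
4. I will require casework to be run at every plausible count, with changed conclusions disclosed. Undercounting can exclude real minor or equal donors, while overcounting can move a minor's Overall LR a hundredfold either way, occasionally much further. A steady major does not establish the count.
5. I will repeat runs, looking for agreement within about tenfold, and reamplify trace extracts, because dropout can cause far larger changes.

The evidence on overcounting is narrow and does not cover relatives, so I must measure the inflation on our own equipment.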